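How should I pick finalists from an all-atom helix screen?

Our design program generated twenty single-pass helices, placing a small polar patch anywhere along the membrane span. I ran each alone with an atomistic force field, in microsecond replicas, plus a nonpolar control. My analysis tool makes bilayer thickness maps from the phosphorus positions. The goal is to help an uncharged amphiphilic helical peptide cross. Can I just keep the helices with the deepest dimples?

A dimple forms when a polar patch draws headgroups and water inward. A patch at the midplane may draw in neither, yet it reduces tail density there, and that also makes crossing easier. Since your patches vary in depth, the maps could hide your best designs.

Discard helices that stop spanning the membrane, then measure the core directly. The coarse-grained recipe averages tail beads within 2.0 nm laterally of the helix and 0.5 nm of the midplane. You would count tail carbons. Also count water oxygens within 2.5 nm laterally and 2.0 nm of the midplane. These cutoffs come from Martini, so vary them to see whether your order is stable.

Rank by tails lost relative to the control, and use water gained to split similar designs. Where replica errors swamp the differences, choose the deeper patch. Keep central patches in contention even if they look dry.

Neither count detects helix–peptide attraction, which matters if aromatic content or patch compactness varies. Other groups have had mixed results, so check your finalists and the wettest helix with barrier calculations.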